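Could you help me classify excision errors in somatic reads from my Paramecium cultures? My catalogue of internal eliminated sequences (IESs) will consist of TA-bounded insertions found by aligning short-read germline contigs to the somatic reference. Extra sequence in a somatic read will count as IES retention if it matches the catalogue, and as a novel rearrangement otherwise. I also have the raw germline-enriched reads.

Expect ordinary retention to contaminate your novel class. Such catalogues omit a few percent of IESs, among them pairs with only one or a few retained nucleotides between them.

Map your germline-enriched reads to the somatic reference and mark uncatalogued positions where alignment ends exceed roughly 10% of mean coverage, avoiding scaffold ends and unusually deep regions. Follow a few dozen, plus simulated pairs and single controls, through the pipeline to find the losses before changing anything. Score somatic events at marked positions as candidate retention, and exclude them from your novel count.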